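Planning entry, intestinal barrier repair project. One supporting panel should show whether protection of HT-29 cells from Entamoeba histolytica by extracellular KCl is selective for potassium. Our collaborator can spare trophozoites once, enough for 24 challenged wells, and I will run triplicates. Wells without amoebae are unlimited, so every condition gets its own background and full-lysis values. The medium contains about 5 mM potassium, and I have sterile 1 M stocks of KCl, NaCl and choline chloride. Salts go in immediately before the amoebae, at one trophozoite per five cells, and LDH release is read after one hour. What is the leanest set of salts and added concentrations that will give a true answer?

Twenty-four wells in triplicate allow eight conditions, and one must be amoebae with no added salt. The tempting design adds just two more, KCl and NaCl at 50 mM each. Sodium matches the added chloride, ionic strength and osmolarity, so a difference between them points to potassium.

That design assumes we have picked a concentration at which selectivity can show. Adding 50 mM salt raises osmolarity by nearly 100 mOsm, about a third. Amoebae must move, attach and deform to kill, and sudden water loss could hinder all three during a one-hour assay. Both salts might then protect, hiding a real potassium effect while the controls looked normal. Simply choosing a low dose is no safer, because 10 mM extra triples the potassium but might barely protect. With one delivery of amoebae, we need to span that range, with a sodium partner at each step.

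Choline would help identify an effect peculiar to sodium. However, ordinary medium already contains well over 100 mM sodium, so these additions change it proportionally little. Choline also has biological activity of its own. Those wells are better spent on concentrations.

Salt could alter spontaneous leakage or the LDH reaction, but your separate background and full-lysis values cover both. The largest addition dilutes the medium by only about 5%, and equally for the two salts, so dilution cannot create a difference within a pair.

Use 21 wells: no added salt, plus KCl and NaCl each at 10, 25 and 50 mM added, all in triplicate. Leave out choline. Call protection potassium-selective where KCl clearly lowers killing relative to both no addition and matched NaCl. Shared protection at 50 mM is a risk and would not cancel selectivity below it. I am fairly confident this range will reveal any substantial selective effect.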